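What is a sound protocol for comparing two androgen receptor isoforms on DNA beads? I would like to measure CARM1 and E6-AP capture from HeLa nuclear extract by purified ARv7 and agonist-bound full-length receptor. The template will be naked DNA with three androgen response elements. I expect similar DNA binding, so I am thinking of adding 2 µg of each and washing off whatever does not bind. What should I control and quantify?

The biggest thing to change is the ARv7 input. In this system, about four times its best amount recovers less of both coactivators, and washing off unbound receptor does not protect you. Why this happens is unknown. Full-length receptor with agonist is fine up to about 2 µg, but expect ARv7 to do best at roughly an eighth of that, despite similar DNA binding. That gap need not be intrinsic to the isoforms, since preparation quality or ligand could contribute.

1. Fix the conditions. You could use 2 µg of DNA, 1 mg of extract and 45 minutes in extract, with the same washes throughout and agonist for the full-length protein.
2. Titrate through the full procedure. Try 0.0625, 0.25 and 1 µg of ARv7, and 0.5, 2 and 8 µg of full-length receptor, plus beads with no receptor. The 8 µg sample tests an amount you cannot assume is tolerated. Blot for CARM1 and retained receptor.
3. Select each isoform's peak, or the start of its plateau. Add further points if recovery is still getting better at either edge, and check any downturn with a second protein preparation.
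4. Perform three independent pulldowns at the selected inputs, running the isoforms together on one gel each time. Use an antibody against an epitope they share, and a loading control that binds the DNA beads regardless of receptor.
5. Give absolute recovery for each coactivator, along with (coactivator signal − no-receptor signal) / receptor retained after the last wash. Measure that denominator, because much less receptor remains after extract incubation and washing.
6. Follow up isoform differences in cells, for instance by chromatin immunoprecipitation.

This way of choosing inputs works in practice, although it has not been shown to yield more accurate comparisons than matched loading. I would use each isoform's own optimum and state both amounts in the figure legend.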